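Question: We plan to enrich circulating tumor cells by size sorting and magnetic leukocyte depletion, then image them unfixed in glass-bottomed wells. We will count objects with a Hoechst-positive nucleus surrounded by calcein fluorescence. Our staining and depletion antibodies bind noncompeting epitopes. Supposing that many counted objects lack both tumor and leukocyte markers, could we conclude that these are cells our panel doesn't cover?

Best answer: Masking by the depletion antibodies is the familiar objection, but your epitopes don't compete.

You are, however, interpreting an absence of staining, which misleads if something other than a cell can enter the count. When DNA alone qualifies an event after this enrichment, bare nuclei can be the largest background class, well ahead of erythroblasts. They lack surface antigens, and have to be scored as concanavalin A-positive and lineage-negative.

Your count also requires calcein, which is retained only by cytoplasm inside an intact membrane. A bare nucleus cannot qualify. So yes, these are cells. Extend the antibody panel as usual, starting with glycophorin A for erythroblasts and CD41 for megakaryocytes.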